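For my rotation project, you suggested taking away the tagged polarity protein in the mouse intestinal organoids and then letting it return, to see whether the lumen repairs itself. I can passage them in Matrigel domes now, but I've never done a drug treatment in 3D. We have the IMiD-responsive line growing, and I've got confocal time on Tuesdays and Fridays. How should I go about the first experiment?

Use the first run to establish that the protein disappears, the lumen changes and the protein returns. I'd fix samples, so the biology needn't fit your confocal slots.

On Friday, seed 10 to 15 µl domes in eight-well glass-bottomed chambers, one set per fixation time. On Monday, add the IMiD validated for your line to the medium, trying 0.01, 0.1 and 1 µM if you have no established dose. For a super-degron with iberdomide, try 3, 10 and 30 nM instead, or lower with humanised cereblon. After 100 nM or more, the protein can return briefly on washout, then fall again despite a second wash. The threshold in organoids is uncertain, so take every dose through washout and keep the lowest giving enough depletion and lasting recovery. Check that your fusion degrades with mouse cereblon or that the line carries a sensitising version. Include duplicate wells for matched DMSO, continuous drug and washout, plus treated parental organoids.

Fix sets at 6 and 24 hours, then wash out on Tuesday. Matrigel retains drug, so give three or four 15-minute soaks in warm medium and change it again two hours later. Fix recovery sets 3 and 6 hours after washout to catch a relapse, then on Wednesday and Thursday for Friday's imaging, using Tuesday's slot to check depletion.

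Fix in warm 4% paraformaldehyde for 20 to 30 minutes, pipetting gently because domes soften and detach. Stain for the tag, with phalloidin and DAPI, and score about 30 organoids per condition for single, multiple or collapsed lumens.

Photograph the same organoids daily in brightfield to distinguish repair from survival of unaffected ones. If the protein goes but lumens stay normal, extend treatment to 48 or 72 hours.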